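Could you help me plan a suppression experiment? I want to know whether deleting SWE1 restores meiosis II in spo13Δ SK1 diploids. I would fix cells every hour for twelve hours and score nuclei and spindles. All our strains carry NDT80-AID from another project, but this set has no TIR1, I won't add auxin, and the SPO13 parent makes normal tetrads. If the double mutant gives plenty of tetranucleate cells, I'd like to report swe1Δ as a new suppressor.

The natural first move is to delete SWE1 in your stock and compare the outcome with the single division expected of spo13Δ. That can give you a convincing rescue even if SWE1 is irrelevant. The AID tag reduces Ndt80 about tenfold without auxin or TIR1, and about half of tagged spo13Δ cells divide twice. Your parent's good tetrads fit with this, since otherwise normal cells are hardly affected.

Expect your starting mutant to be partly suppressed already, and proceed this way.

1. Cross native NDT80 back in. You need four diploids: spo13Δ and spo13Δ swe1Δ, each homozygous for either tagged or untagged NDT80. Keeping the tag everywhere would support a conclusion only about tagged cells.
2. Sporulate all four on the same day without auxin, with a wild type to confirm that the conditions are good. Use your hourly sampling, score the fraction completing two divisions, and repeat with independent cultures.
3. Take protein samples from the same flasks. Use the spindle scores to match stages, and compare tagged with untagged Ndt80 using an antibody against Ndt80. An antibody to AID cannot see the native protein.
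4. If you also want to explain the tag's effect, bring tagged Ndt80 back to its normal level and see whether the rescue disappears. Low dosage is the likely cause, though the tag might change activity as well. Your verdict on SWE1 needn't wait for this.
5. Base that verdict on the untagged pair. If the untagged double mutant regains meiosis II, report swe1Δ as a suppressor. If the deletion increases second divisions only in tagged cells, report a joint effect with NDT80-AID. If it changes neither pair, attribute the tetranucleate cells to the tag and report that deleting SWE1 does not restore the second division.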